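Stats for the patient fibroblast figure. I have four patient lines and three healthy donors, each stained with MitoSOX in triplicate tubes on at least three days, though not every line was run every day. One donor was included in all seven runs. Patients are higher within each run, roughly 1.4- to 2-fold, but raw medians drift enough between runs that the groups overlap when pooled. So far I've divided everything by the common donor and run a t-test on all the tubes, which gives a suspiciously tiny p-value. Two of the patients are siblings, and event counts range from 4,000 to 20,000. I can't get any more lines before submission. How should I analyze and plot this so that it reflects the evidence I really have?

Analyze by cell line, with run as a blocking factor. Your n is four versus three, and counting tubes produced the tiny p-value.

1. Average the log-transformed raw tube medians for each line in each run. Don't weight by events, since 4,000 is plenty.
2. Fit group and run as fixed effects and line as random, with Kenward-Roger degrees of freedom. This replaces dividing by one donor. A simpler alternative is a t-test on seven run-adjusted line means.
3. Repeat with the siblings averaged, since they aren't fully independent.
4. Plot one run-adjusted point per line, marking the siblings, beside raw medians by run on a log axis.

Lead with the fold change, its 95% confidence interval and the consistency across runs. Avoid Mann-Whitney, which cannot give a two-sided p below 0.057 here.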